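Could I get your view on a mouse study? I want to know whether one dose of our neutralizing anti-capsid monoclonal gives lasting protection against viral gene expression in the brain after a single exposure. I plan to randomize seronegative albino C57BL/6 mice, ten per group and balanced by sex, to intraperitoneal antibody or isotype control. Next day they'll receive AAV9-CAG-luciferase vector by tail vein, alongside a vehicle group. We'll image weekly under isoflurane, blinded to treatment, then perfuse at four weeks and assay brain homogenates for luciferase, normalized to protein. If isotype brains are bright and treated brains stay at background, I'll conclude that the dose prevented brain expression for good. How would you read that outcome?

The words I need to test are "for good", since four weeks is short and some antibody will probably still be circulating. With a replicating virus, that would worry me: antibody could suppress a small reservoir that rebounds once levels fall, although results on this differ between labs.

Rebound, though, needs something able to restart infection. This AAV vector carries no rep or cap genes, cannot spread, and is given once. Antibody-coated particles should be cleared and degraded, making it unlikely that a meaningful infectious pool waits for weeks. Nor would an anti-capsid antibody silence genomes already in nuclei, so its decay should not unmask expression. AAV9 with a CAG promoter normally expresses strongly well within four weeks, which also makes slow onset a poor explanation for dark brains.

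Could the measurement mislead me? Systemic AAV9 lights up liver and muscle, and imaging alone could misattribute signal from tissues around the skull. Luciferin also enters the brain imperfectly. Assaying perfused brain homogenates addresses both problems, while the vehicle group defines background. Bright isotype brains show that the vector and assay worked, and seronegative animals remove pre-existing immunity as an explanation. Immune removal of expressing cells in just the treated group seems unlikely, and weekly imaging should reveal any substantial early signal that later disappeared.

The antibody's poor access to the brain is no obstacle either, because it can intercept vector in the blood. The result would not establish protection against a later challenge, but your claim concerns only this exposure.

I would go ahead as planned and read that outcome as lasting prevention of detectable brain expression from this single vector dose. I am quite confident that the risk of expression emerging after the antibody fades is small.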